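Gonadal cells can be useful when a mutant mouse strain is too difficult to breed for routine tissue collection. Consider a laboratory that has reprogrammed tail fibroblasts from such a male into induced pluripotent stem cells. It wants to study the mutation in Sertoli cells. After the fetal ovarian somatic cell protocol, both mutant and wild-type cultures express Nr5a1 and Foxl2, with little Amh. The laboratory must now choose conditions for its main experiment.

An XY genotype does not overcome this protocol's ovarian bias. In mouse embryonic stem cells, the remedy is WNT inhibition with 20 μM IWR1 from day 4, while BMP4 stays at 20 ng/mL and FGF9 at 2 ng/mL. Medium containing 10% KnockOut Serum Replacement is preferred. Although BMP promotes ovarian development in embryos, its removal is unnecessary here. Sertoli-like cells emerge by about day 8.

Transfer to reprogrammed cells should be verified. Before interpreting the mutant, culture wild-type cells with and without IWR1 and confirm that treatment raises Amh and lowers Foxl2.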